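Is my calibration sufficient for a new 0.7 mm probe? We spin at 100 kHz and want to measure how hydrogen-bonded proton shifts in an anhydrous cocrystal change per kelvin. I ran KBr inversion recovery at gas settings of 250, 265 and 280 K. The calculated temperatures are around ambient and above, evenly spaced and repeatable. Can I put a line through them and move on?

Moving on now could leave every slope about a third too shallow. Around ambient, bromine T1 is so weakly temperature dependent that a 2% bias means roughly 4 K. It can report one and a half times the real span and still mirror your settings, since rotor heating may change with gas temperature. Reports from different labs are mixed, so find out what your probe does.

Go back to those three settings at 100 kHz with unchanged flows, and read the bromine shift alongside T1. The conversion to kelvin is T = T_ref − (δ − δ_ref)/0.025, using ppm values corrected for field drift and a slow-spinning reference of known temperature. Don't be surprised by a gap of 10 K or so between the two.

To break the tie, seal neat methanol in a rotor and repeat. Put the ppm distance between its two peaks into T = 409.0 − 36.54Δ − 21.85Δ², which works from about 180 to 330 K.

Look at offsets and spans as separate questions. When a KBr span comes within 1–2 K of methanol's, go with methanol and leave any outlier out of the calibration. With three conflicting answers, publish the range of slopes. Either way, state the discrepancies.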